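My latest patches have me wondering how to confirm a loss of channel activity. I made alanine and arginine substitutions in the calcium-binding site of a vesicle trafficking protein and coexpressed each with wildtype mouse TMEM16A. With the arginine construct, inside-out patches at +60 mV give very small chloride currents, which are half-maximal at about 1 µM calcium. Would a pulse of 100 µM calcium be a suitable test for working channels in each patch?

Yes, it would. That test becomes unreliable when the channel's own calcium site is mutated, in which case a weaker but less mutation-sensitive activator, such as millimolar cadmium, is needed. Your substitutions are in another protein, and the TMEM16A is wildtype with normal calcium sensitivity, so 100 µM is ample.

Give the pulse promptly after pulling each patch to limit rundown, and measure the reversible increase over the zero-calcium baseline. Compare this with cells expressing the unmutated trafficking protein. A consistently smaller response supports fewer working channels in the membrane.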